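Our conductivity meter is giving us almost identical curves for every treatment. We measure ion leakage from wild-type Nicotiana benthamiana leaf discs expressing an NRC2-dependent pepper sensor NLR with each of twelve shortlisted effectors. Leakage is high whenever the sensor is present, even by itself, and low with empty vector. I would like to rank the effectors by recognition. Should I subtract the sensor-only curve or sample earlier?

Curves like these can arise when a sensor from one species activates another species' NRC helpers without an effector. The cells die and release ions whatever else you deliver. Subtraction cannot recover recognition from tissue that is already leaking near its maximum, and earlier sampling or a milder promoter may leave the same problem.

Measure sensor-only leakage in nrc2/3/4 discs alongside wild type. A return to baseline in the knockout implicates the native helpers, which you should then replace.

Working in the knockout, express pepper NRC2 from 35S, alone and with your sensor. Both curves should track empty vector. If either rises, try other pepper NRCs. Also require strong leakage when that helper accompanies an established compatible sensor and effector, because an inactive helper would look quiet too. This approach rests on very few sensors, so verify it for yours.

Now cut discs from knockout leaves co-infiltrated with sensor, validated helper and each effector, starting at an OD600 of 0.2. Look for leakage above sensor plus helper, and accept only increases that vanish with an unrelated sensor and the same helper.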